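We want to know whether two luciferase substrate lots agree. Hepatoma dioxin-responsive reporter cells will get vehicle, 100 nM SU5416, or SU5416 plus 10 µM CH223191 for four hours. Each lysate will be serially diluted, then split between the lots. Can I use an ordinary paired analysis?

Your third treatment looks as though it relies on blockade, and inhibitors don't stop every activator of their target equally. SU5416 needs the aryl hydrocarbon receptor, yet can read almost undiminished with this hundredfold antagonist excess. The cause is unknown and labs differ, so check by titration and in receptor-deficient cells if you ever study receptor dependence.

Here, though, both lots measure the same lysate. Any escape raises both readings together, and your dilutions supply dim samples regardless.

Go ahead with the paired analysis. Calculate the log ratio between lots for each split, plot it against brightness, and report the mean with its confidence interval, counting each original lysate as one replicate.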